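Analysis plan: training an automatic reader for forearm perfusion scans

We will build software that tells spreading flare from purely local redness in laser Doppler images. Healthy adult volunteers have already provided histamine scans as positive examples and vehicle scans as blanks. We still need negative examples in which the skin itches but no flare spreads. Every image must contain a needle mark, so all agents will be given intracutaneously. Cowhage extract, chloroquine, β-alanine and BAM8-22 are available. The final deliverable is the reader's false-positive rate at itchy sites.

Most people would inject the cowhage extract and label those images negative, since cowhage is known for itch without flare. That reputation belongs to its spicules. Injected extract reddens roughly ten times the area, probably because it reaches deeper mechano-insensitive C-fibres, which drive the axon reflex. Our reader would learn from mislabelled flares, and its correct detections would be counted as false positives. Injected chloroquine also causes flare, with pain and little itch.

We will therefore use β-alanine and low-dose BAM8-22, which excite mechanosensitive fibres while largely sparing the mechano-insensitive ones. The small red patch that BAM8-22 can cause through mast-cell histamine is no reason to exclude it.

1. We will prepare β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid at pH 7.4. Spicule-loading solutions are far stronger and will not be injected.
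2. We will inject 50 µL intracutaneously at separate volar forearm sites, at least 10 minutes apart, including a vehicle site.
3. We will scan a field of about 4.5 × 4.8 cm from 30 cm at baseline and at 1.5 and 3.5 minutes.
4. Volunteers will rate itch and pain separately from 0 to 10, every 10 seconds for 6 minutes.
5. We will multiply the number of pixels exceeding baseline noise by the pixel area and keep the larger post-injection value.
6. We will start with about 1 cm² as the boundary for widespread flare and check it against vehicle and histamine sites, because local responses can slightly exceed it.
7. We will review any trial with spreading flare or peak itch below 1 before assigning its label.

The supporting evidence is limited and concerns healthy skin, so each agent will first be piloted at this dose and route. The false-positive rate will then be the fraction of verified negative images, held out from training, that the reader calls flare.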